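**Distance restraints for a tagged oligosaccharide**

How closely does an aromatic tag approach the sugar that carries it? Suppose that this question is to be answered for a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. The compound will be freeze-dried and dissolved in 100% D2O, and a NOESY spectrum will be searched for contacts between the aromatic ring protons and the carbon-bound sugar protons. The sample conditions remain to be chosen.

The choice of pH depends on which protons must be observed. When this compound is studied in H2O for restraints involving both its aniline NH and its ring-opened GlcNAc amide NH, the best conditions are pH 9.4 and 5 °C, despite the usual expectation that amides fade in base.

Here, however, the solvent is pure D2O. Deuterium replaces both linker NH protons whatever the pH, and all the desired contacts are between protons attached to carbon. An alkaline sample would recover no NH information, so the conventional pH of about 6 is appropriate.

Prepare a 3 mM solution at pH 6.0 and equilibrate it at 5 °C. Cooling slows tumbling, which helps a molecule of this size give useful NOEs at high field. Assign the aromatic and sugar resonances from through-bond spectra, then acquire the NOESY with a mixing time of 700 ms. Because the opened residue is flexible, each cross-peak reflects an average weighted toward short distances. Convert the intensities to restraints and fit the tagged end as an ensemble of several conformers.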